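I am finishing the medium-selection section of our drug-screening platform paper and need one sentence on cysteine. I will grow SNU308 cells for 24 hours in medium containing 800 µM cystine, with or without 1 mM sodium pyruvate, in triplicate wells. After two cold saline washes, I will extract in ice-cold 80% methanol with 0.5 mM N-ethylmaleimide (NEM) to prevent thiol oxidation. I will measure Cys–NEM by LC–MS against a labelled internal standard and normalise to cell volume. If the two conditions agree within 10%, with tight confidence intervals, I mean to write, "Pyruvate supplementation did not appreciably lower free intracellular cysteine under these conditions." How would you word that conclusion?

Both sets of wells share the cell line, cystine load, washes and extraction, so I first want to know what else pyruvate changes. It can alter growth and cell size, but normalising to cell volume largely handles that. The labelled standard should correct differences in ion suppression. Medium carryover is unlikely to matter after two washes, especially since cystine itself does not react with NEM. Triplicates are modest, but the proposed claim already depends on tight intervals.

Could both arms give the same number for the wrong reason? Exhausting the NEM would cap both signals, although 0.5 mM should comfortably exceed cellular thiols at ordinary extraction volumes. The chemistry before derivatisation troubles me more. Pyruvate condenses reversibly with cysteine, through a hemithioketal, to form a thiazolidine. With abundant cystine feeding the cells and 1 mM pyruvate supplied, that is a plausible way for free cysteine to fall while remaining recoverable.

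Now I follow that bound cysteine into the extract. Dilution favours dissociation, and NEM irreversibly removes free thiol, pulling the equilibrium further towards release. Whatever comes back becomes the same Cys–NEM as cysteine that was free all along. Cold methanol may slow ring opening considerably, but I have no basis for assuming it does so throughout extraction and the wait for injection. Cells with less free cysteine and more adduct could therefore match the unsupplemented cells closely. Neither the internal standard nor good replication would expose this, because the cysteine recovered would be measured accurately. The weak word in my sentence is therefore "free".

I would write, "Pyruvate supplementation did not appreciably change cysteine recovered as Cys–NEM under these conditions, a measurement that may include cysteine released from reversible pyruvate adducts during extraction." I am unsure how much release occurs, but confident that agreement in this assay alone cannot establish that free intracellular cysteine was unchanged.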